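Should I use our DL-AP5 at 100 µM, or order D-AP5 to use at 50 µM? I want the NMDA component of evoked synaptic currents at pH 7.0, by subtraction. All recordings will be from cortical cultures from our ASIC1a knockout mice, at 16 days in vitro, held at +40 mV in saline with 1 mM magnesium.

People will ask about magnesium block, but holding at +40 mV largely relieves it. The subtler issue with any subtraction is whether the drug changes a second current, which would then be counted with the first. In mild acid, the L-isomer of AP5 potentiates the acid-sensing channel ASIC1a. That is why wild-type work at this pH calls for pure D-AP5, plus an ASIC control in oxygen-glucose deprivation, where even clean blockers can raise glutamate and worsen injury.

All of that requires ASIC1a, and your neurons have none. Use the DL-AP5 you own. At 100 µM it supplies 50 µM of the D-isomer, so wash it in, wait for a stable response, and subtract as usual.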